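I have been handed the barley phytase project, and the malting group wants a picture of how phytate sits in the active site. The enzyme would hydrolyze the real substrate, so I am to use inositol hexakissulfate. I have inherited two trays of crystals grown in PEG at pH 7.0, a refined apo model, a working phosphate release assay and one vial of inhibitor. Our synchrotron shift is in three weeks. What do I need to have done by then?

I should measure inhibition across pH first, then soak and cryoprotect at the most inhibitory pH the crystals can bear. Simply adding compound to the drops could waste the shift, because such a charged mimic can weaken roughly a hundredfold over two or three pH units. A plausible reason is that its sulfates stay ionized where phosphates would accept protons, leaving nearby carboxylates to be protonated instead. The activity optimum won't tell me where that happens.

In week one, I will determine IC50 from pH 7.0 to well below the optimum, holding substrate constant. I also need Km at each pH. Assuming competitive inhibition, Ki = IC50/(1 + [S]/Km), and occupancy at ligand concentration [L] is [L]/([L] + Ki). I'll regard that as optimistic, given competing ions and lattice contacts.

In week two, I will move crystals into fresh solution, with inhibitor close to its solubility limit and enough buffer that neither ligand nor carryover can move the pH. If my curve points to pH 3.0, I can start with 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, from a 30 mM stock warmed to 42 °C, for 10–25 minutes at 16 °C. For cryoprotection, I'll change only PEG and glycerol, to 22% and 30%. If diffraction deteriorates, I'll soak more briefly or lower the pH in stages.

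At the beamline, I want an omit map showing the entire ligand, with the axial substituent fixing its orientation. One tetrahedral blob is probably free phosphate or sulfate. An empty site sends me back to pH before longer soaks or cocrystallization.

This approach has little evidence behind it, and leaving out crystallization salts may account for some of its benefit, so my own assays must decide. If binding is already tight under growth conditions, I can stay there.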